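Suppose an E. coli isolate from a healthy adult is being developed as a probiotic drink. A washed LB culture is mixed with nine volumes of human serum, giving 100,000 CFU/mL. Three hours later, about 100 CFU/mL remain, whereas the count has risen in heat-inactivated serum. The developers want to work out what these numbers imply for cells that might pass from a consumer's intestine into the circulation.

Let cells divide at an average rate g and be killed at an average rate k. The count then changes by

F = CFU(t)/CFU(0) = exp[(g − k)t].

Cells enter serum with surfaces and metabolism shaped by their previous environment, m, so both rates can depend on it:

F(m) = exp[(g(m) − k(m))t].

The developers have measured F(LB) = 0.001, but they need F(gut). Nothing forces these to agree. If a different history lowers k below g, killing becomes multiplication, and this reversal can occur between LB and glucose minimal medium. Because the shift is strain-specific, it must be measured.

Grow the isolate in LB and in M9 with 0.4% glucose, match growth phase, wash, and assay immediately. Leave F uncapped and base the verdict on the largest value in normal serum.

M9 is only a proxy, supported by a few strains in mice lacking other microbes. Where possible, measure F(gut) using washed bacteria from fresh feces of germ-free mice colonized for five days. Do not regrow them, because that would change m again.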